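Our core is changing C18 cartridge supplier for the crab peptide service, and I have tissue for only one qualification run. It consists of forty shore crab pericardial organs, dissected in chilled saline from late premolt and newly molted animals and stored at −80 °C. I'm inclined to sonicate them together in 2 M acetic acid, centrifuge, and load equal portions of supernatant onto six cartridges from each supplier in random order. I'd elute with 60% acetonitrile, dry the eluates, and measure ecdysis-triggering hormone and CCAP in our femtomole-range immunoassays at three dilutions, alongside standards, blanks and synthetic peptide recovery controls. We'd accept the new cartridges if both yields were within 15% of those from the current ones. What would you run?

Your comparison mainly needs a uniform extract with enough of both peptides to measure. Pericardial organs are a rich store of CCAP, and although release around molting may have depleted some of yours, each cartridge receives more than three organs' worth for a femtomole assay. Pooling also means that differences between molt stages cannot masquerade as differences between suppliers.

Ecdysis-triggering hormone deserves a second thought, because in insects it comes from cells on the tracheae, and a nervous tissue extract would be the wrong place to seek it. Crabs have no such tracheal system, however, and their peptide is neuronal, so a neurohemal organ is a reasonable source. I am less sure of its abundance than of CCAP's, but your late premolt animals should contribute stores that have not yet been released. Standards and blanks will show whether the readings are high enough to compare.

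The chemistry should transfer well. Cold dissection, freezing and strong acetic acid limit proteolysis, the aqueous acid load suits C18 binding, and 60% acetonitrile should release both small peptides. So little tissue is unlikely to overload a cartridge. A new sorbent could let through material that disturbs antibody binding and mimics a change in yield, but that should appear as disagreement among your three dilutions or in the blanks. The synthetic recovery controls would expose both brands performing equally badly. Six cartridges each should also resolve a 15% difference reasonably well if assay scatter is modest, with random order protecting against drift.

I would run it as you have written it, with the single pool split across twelve cartridges, and accept the new supplier if both yields fall within your 15% limit and the existing controls behave.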